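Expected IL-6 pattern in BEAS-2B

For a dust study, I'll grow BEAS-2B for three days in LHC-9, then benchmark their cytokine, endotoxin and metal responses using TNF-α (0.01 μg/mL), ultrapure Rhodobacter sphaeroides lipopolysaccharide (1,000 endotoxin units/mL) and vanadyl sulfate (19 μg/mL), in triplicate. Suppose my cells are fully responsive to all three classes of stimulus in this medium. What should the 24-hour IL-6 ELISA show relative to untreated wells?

Using lipopolysaccharide as a positive control rests on the behaviour of enteric preparations such as that of E. coli, whose six-chain lipid A binds MD-2 and brings two TLR4 complexes together to signal. Rhodobacter sphaeroides lipid A has five acyl chains, some of them short. It occupies human MD-2 without productive receptor dimerisation and acts as a TLR4 antagonist. Cruder preparations can stimulate TLR2 through contaminating lipoproteins, but the ultrapure grade largely removes that route.

The stated 1,000 endotoxin units/mL does not rescue the control. Those units describe activity in the Limulus clotting cascade, whose structural requirements differ from those of human TLR4. A preparation can register strongly there and still induce no cytokine, so raising the dose would not help.

Serum-free LHC-9 might otherwise be a concern, because it supplies no soluble CD14 or LPS-binding protein and contains hydrocortisone. However, the cells are taken to be fully responsive in this medium, so that cannot decide the outcome. The other doses are reasonable: TNF-α at 10 ng/mL is a standard stimulus, and the vanadyl sulfate is roughly 0.1 mM, depending on hydration, which is a plausible level for inflammatory signalling through phosphatase inhibition and oxidative stress.

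At 24 hours, IL-6 should be clearly above untreated levels with TNF-α and vanadyl sulfate, while the R. sphaeroides wells should remain at about baseline. That flat result would say nothing about the cells' ability to respond to endotoxin in dust. The benchmark needs an agonist such as ultrapure E. coli lipopolysaccharide. The R. sphaeroides material is better used in excess alongside that agonist or the dust, to test how much of the response depends on TLR4.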